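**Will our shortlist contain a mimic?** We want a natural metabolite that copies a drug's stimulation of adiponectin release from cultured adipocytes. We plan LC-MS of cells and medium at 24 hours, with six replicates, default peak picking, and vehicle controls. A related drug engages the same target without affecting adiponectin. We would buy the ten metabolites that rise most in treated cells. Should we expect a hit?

**Best answer.** You are judging how much is made from how much is present in one place. That also depends on how fast it leaves, so something briskly produced and briskly removed can look scarce. Immunologists meet this when macrophage counts in an inflamed mouse abdomen look normal despite impaired movement, possibly because arrival and departure have both slowed.

Your one place is the cell, and the ways out are consumption and export. A secreted signal could drop inside while staying too dilute outside for your software to list. Meanwhile, many large rises will be unrelated to adiponectin. You could easily get ten negatives and wrongly decide that no mimic exists.

A metabolite that falls in cells can still reproduce a drug's effect, possibly because it is exported, although the evidence is thin. Run the related drug alongside, and keep significant changes in both directions. Rank first those for which your drug differs from both controls while its relative resembles vehicle. Then integrate every candidate in the raw medium files by mass and retention time, without an intensity threshold. Promote any that rise there, and test the leaders across doses for adiponectin release and viability.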